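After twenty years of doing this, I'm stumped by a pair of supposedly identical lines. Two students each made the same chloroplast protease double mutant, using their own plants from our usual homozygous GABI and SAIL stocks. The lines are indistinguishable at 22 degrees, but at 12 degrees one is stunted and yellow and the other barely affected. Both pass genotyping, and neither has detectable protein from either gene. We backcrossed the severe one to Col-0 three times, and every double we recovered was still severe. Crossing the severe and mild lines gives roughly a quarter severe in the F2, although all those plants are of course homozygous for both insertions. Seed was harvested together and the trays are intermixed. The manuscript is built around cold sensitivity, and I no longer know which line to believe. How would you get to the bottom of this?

My bet is a recessive third mutation in the severe line, quite possibly a rearrangement beside one insertion, which would explain its surviving three backcrosses. A homozygous stock can hold structural versions that genotype identically, so each student could have fixed a different one. A suppressor in the mild line is possible, but would have to be dominant.

Get long reads from both lines, since neither vouches for the other. Assemble both insertion loci in each, and check depth over several hundred kilobases either side. A homozygous duplication doubles it.

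If they match, sequence pools of about 40 severe and 40 mild F2s, plus both parents, at 30 to 50 times coverage. Look for extra T-DNA junctions and rearrangements as well as SNPs. Meanwhile, put both students' parental singles and the original stocks at 12 degrees, scoring plants individually.

For the manuscript, believe neither until you have an independent CRISPR double and have complemented the severe line. Rescue shows that the proteases contribute, but only the fresh double shows that losing them is sufficient.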